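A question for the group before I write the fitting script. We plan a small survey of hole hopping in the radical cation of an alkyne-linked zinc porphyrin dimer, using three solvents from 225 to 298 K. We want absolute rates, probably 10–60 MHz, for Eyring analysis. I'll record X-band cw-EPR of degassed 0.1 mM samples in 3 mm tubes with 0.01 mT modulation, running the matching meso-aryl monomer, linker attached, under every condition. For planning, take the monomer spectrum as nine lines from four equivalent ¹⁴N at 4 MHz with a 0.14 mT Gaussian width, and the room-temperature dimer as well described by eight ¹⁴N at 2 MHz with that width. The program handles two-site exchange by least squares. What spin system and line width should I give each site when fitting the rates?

The obvious model gives each site four ¹⁴N at 4 MHz and a fixed 0.14 mT Gaussian width. The nitrogen part is sound, because hopping averages those couplings to the eight at 2 MHz seen in the dimer. The width is valid only if its source is unaffected by hopping.

Modulation at 0.01 mT is too small to explain it, and degassing and dilution to 0.1 mM should make collisional broadening minor. Relaxation would in any case give Lorentzian lines. A Gaussian shape in fluid solution points instead to unresolved hyperfine structure, most plausibly from aryl and other protons. Those couplings are averaged by hopping just as the nitrogen couplings are, so a purely proton-derived width would shrink by √2, to about 0.10 mT, in the fast limit.

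The room-temperature dimer fitting with an unchanged width might seem to exclude this. However, with lines only 0.07 mT apart, its envelope is unresolved and dominated by nitrogen, so it constrains the underlying width weakly. Residual exchange broadening could also offset the narrowing. For the stated nitrogen couplings, that broadening is roughly 0.08 mT in full width even at 60 MHz, so the possible 0.04 mT error is comparable to the effect being measured. A fixed Gaussian therefore risks overestimating the rates, especially the fastest, and distorting the Eyring slope while still fitting well.

Each site should carry four ¹⁴N at about 4 MHz plus explicit protons, with all couplings active only while the hole occupies that porphyrin, and only a small residual Lorentzian width. An effective set of equivalent protons reproducing the Gaussian second moment should suffice. Fit these parameters to the monomer in each solvent at each temperature, then fix them for the dimer rates. Confidence in this model is fairly high, although the proton origin is inferred, so refit with the fixed Gaussian and report the difference as a measure of model uncertainty.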